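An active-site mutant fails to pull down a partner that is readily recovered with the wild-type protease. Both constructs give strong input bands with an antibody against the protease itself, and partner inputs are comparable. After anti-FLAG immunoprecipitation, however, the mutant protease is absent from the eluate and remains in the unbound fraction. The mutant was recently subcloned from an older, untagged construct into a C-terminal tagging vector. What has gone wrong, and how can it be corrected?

Most likely, the native stop codon came along from the untagged construct, so translation ends before the C-terminal FLAG. That would give a well-expressed protease that your protease antibody detects but the beads cannot capture. A frameshift at the junction with the tag is the next most likely cause. Either way, the experiment says nothing yet about partner binding, because the mutant was never pulled down.

Sequence across the end of the insert and through the tag, or get whole-plasmid sequencing, which also confirms the mutation and catches a mix-up with the old plasmid. Meanwhile, probe both existing inputs with anti-FLAG. A signal for wild type alone confirms that the mutant lacks the tag. Don't rely on a size difference, since a single FLAG adds only about 1 kDa.

You can remove the stop codon or repair the frame by site-directed mutagenesis. I would instead introduce the active-site mutation into the working wild-type FLAG plasmid, which guarantees the same backbone, linker and tag. Sequence the whole reading frame afterward, and check any other constructs subcloned the same way.

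If the sequence is correct, the FLAG blot tells you where to go next. No signal suggests that the tag is being clipped off, while a good signal suggests that it is inaccessible in the native lysate, perhaps through misfolding or aggregation. Capture after denaturing in SDS and diluting at least tenfold into nonionic detergent would support masking, though that treatment will disrupt partner binding. In either case, move the tag in both constructs, or immunoprecipitate with the protease antibody if endogenous protease is low.

When you repeat the experiment, blot input, unbound and eluate fractions, and normalize partner recovery to the amount of protease captured. Keep the faulty plasmid if it proves to be untagged, because it makes a good control for nonspecific binding to the beads.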